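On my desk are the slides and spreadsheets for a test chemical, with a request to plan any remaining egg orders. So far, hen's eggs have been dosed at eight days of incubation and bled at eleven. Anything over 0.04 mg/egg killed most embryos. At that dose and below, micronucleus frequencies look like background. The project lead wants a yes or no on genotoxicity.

I cannot say no yet. A ceiling of 0.04 mg/egg is well under 1 mg/egg, where embryo death can hide a genotoxin. Daily dosing tempts me, but there is no good sign that it detects more. I will order eggs for a single treatment on day 9, still bleeding on day 11. Waiting may buy somewhere between twice and ten times the dose. That expectation is thinly supported, so I will first remeasure survival to beyond 0.4 mg/egg, solubility permitting. Then I must dose up to the new ceiling, or I waste the gain.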